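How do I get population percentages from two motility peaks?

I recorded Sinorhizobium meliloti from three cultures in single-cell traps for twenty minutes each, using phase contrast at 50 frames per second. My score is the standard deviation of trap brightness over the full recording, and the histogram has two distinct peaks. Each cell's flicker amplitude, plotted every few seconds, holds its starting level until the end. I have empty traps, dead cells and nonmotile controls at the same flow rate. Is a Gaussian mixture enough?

It is enough here. The time to worry is when individual trapped bacteria move between vigorous and subdued periods. A full-recording score then partly reflects when you happened to film, and the lower peak collects good swimmers caught at a bad time. You say that every cell holds one level for twenty minutes, so a single score represents each cell fairly.

Start by dividing each cell's intensity standard deviation by that of an empty trap imaged with the same settings. This expresses motion relative to background noise and helps you compare sessions.

Score the dead and nonmotile controls in the same way. Use them to interpret the low peak, but leave all experimental cells in the analysis. Weak motion can overlap the nonmotile range, so filtering at that level could remove much of the group you want to count.

Then fit a two-component Gaussian mixture by maximum likelihood, entering one score per cell. Try several starting values, and draw the result over your histogram to check the shape. The weight of the component with the smaller mean, multiplied by 100, is your slow percentage. The other weight gives the fast percentage. If you also need individual labels, divide the cells at the point between the peaks where the weighted densities are equal.

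For uncertainty, resample cultures, then cells within them, and refit each time. With only three cultures the interval will be rough, so show the three separate estimates as well.

When you write it up, give both percentages, the recording length, the trap dimensions, and the number of low-scoring cells that you cannot tell from nonmotile controls. Mention the steady amplitudes, since they justify the analysis. Describe the result as motion in these traps, because any statement about free-swimming speed would require tracking unconfined cells.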